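When you test whether an expansin helps an enzyme act on insoluble cellulose, assaying only at the enzyme's optimum pH can make you miss real enhancement. In vitro, the bacterial expansin EXLX1 stimulates cellulose grafting by Equisetum hetero-trans-β-glucanase (HTG) most at pH 4.5, moderately at 6–6.8, and insignificantly at HTG's optimum of 5.5.

With this pair, expect stimulation on a range of celluloses. At pH 6, it rises with expansin dose on both untreated and alkali-treated cellulose, and is absent with soluble xyloglucan or mixed-linkage glucan. It persists in excess bovine serum albumin (BSA), so it is not a general effect of added protein. Expansin probably exposes cellulose chains to HTG. The dip at 5.5 is unexplained, though one possibility is that HTG loosens cellulose itself there.

For HTG and EXLX1, assay at pH 4.5, 5.5, 6.0 and 6.8, in triplicate, with and without 0.013 mg/mL expansin. This reveals the stimulation that 5.5 alone misses. If your expansin is a crude lysate, use empty-vector lysate as the control, because buffer cannot account for other lysate components. Measure pH in mock mixtures, and choose an enzyme dose and duration that keep product formation linear at every pH.

One way to run the assay is to soak 20 mg of filter paper (untreated, or alkali-pretreated for much higher activity) with 20 µL of phosphate-buffered saline containing 0.4 µg expansin. Add 10 µL containing HTG, 1 kBq radiolabelled xyloglucan oligosaccharide, 0.1% BSA and 0.45 M succinate, adjusted to give the intended final pH. Incubate at 22°C for up to 24 hours, then stop with formic acid. Wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using alkali-resistant vessels and face protection. Rinse in running water overnight, dry, count and subtract inactivated-enzyme blanks.

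The optimum alone is enough when your process must run there, or when you need only a yes or no and already see enhancement there. The dip is not established for other protein pairs, but extra pH values are cheap, so include the optimum and about one unit to either side by default.

Make pH a factor from the first experiment. At each pH, compare expansin with its matched control and report both the difference and the ratio, since low baselines inflate ratios.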